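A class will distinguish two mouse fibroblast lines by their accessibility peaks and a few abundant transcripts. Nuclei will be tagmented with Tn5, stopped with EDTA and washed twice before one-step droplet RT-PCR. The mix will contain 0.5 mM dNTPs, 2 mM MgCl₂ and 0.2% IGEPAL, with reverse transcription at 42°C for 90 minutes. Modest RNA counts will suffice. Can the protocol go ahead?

Whenever a quenched sample enters fresh buffer, ask whether the old reaction could resume and bury its first products under later ones. That takes favourable conditions as well as surviving reactants. In this assay, raising MgCl₂ to 4 mM for extra RNA lowers the fraction of accessibility reads in peaks, apparently because Tn5 and adapters persist. Such runs need 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter complement.

The class, though, will use 2 mM and the standard incubation. This is the very condition whose peak quality those additives are meant to recover. Its price is lower RNA yield, which the exercise can afford. Run the protocol as written.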